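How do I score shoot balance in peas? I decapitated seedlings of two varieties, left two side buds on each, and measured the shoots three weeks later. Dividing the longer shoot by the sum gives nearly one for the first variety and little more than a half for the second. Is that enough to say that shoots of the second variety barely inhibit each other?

Matching shoots can arise in two ways: they grow together, or one dominates, stops, and is caught by the bud it had suppressed. Your ratio cannot separate these histories. Repeat with daily measurements and graph each seedling's upper shoot against its lower, connecting the days. Count diagonal tracks, which suggest weak inhibition, separately from tracks that run along an axis and then bend inward, which fit strong inhibition and later release. Such turn-taking occurs in some Arabidopsis lines. Its frequency in peas is unknown, so let your tracks decide.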